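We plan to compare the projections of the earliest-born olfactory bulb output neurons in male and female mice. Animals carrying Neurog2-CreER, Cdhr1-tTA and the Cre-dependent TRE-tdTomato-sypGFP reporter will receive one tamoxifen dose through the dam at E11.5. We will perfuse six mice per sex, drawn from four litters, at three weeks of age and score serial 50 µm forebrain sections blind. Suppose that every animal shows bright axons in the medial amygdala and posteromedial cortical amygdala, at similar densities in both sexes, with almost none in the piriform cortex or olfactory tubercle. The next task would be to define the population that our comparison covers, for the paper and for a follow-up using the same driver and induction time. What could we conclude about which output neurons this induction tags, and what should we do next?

The medial and posteromedial cortical amygdala are characteristic targets of the accessory olfactory bulb, whereas main bulb output neurons innervate piriform cortex and the tubercle. So we're tempted to say that E11.5 induction tags accessory mitral cells selectively. They are born early, but many main bulb mitral cells are also born around then, which makes their absence something we need to explain.

Could we have missed their axons? Those projections are well established by three weeks, and serial sections would hardly miss the piriform cortex. Bright amygdala labeling argues against general detection failure. A mistimed pregnancy wouldn't explain four concordant litters, although a consistent offset between dosing and the cohort captured remains possible.

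The harder problem is that fluorescence requires Cre recombination, sufficient tTA and a responsive TRE reporter in the same cell. Native Cdhr1 is expressed in output neurons of both bulb divisions, but that doesn't guarantee that these transgenes work equally well in both. Main bulb cells could have recombined and stayed dark. Bright accessory axons only show that the system works in accessory cells, and all twelve mice would share any such filter.

Looking at cell bodies in our existing bulbs would locate the visible population, but couldn't reveal recombined, silent cells. For that we need a readout independent of tTA and TRE, especially if the follow-up uses another reporter or effector.

We should therefore describe the comparison as covering E11.5-induced, reporter-expressing neurons with an accessory bulb projection pattern, at similar densities in both sexes. We can be quite confident of that, but can't extend it to the earliest-born output neurons generally or call the induction accessory-specific.

Before the follow-up, let's give the same dose at E11.5 to Neurog2-CreER mice carrying a ubiquitous Cre reporter such as Ai14, and compare labeled cell bodies in both divisions with those in our existing bulbs. Given the overlapping birthdates, we'd expect some main bulb mitral cells to appear, though with only moderate confidence.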